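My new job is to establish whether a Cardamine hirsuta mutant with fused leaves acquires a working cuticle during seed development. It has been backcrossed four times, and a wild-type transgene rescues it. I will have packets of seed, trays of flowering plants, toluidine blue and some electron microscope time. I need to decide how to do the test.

A stray second mutation is unlikely to be responsible, given the backcrossing and rescue.

My difficulty is that the easy observations come long after the process I am judging. Later faults may have later origins, so they cannot tell me when something first went wrong.

Fused leaves won't date this defect, and seedlings may not either. Arabidopsis seedlings can take up dye when their embryos behave like wild type, possibly because growth pulls at a weak cuticle. If Cardamine does that, I would blame embryogenesis wrongly.

I will therefore stain dissected embryos, full-sized but not yet drying. Micrographs cannot choose the stage, as Arabidopsis looks covered at heart stage and only starts excluding dye around mid torpedo. I will run a wild-type Cardamine age series, trying 0.05% toluidine blue with 0.4% Tween 20 for one minute and five rinses. It should show when normal embryos stay pale, and at that stage I will compare plenty of undamaged mutant embryos.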